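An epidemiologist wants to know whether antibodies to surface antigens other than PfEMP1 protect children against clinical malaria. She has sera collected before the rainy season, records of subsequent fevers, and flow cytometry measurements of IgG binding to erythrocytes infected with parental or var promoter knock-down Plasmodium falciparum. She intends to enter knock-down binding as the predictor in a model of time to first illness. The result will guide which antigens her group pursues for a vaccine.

The predictor comes from a promoter knock-down, which probably still carries some surface PfEMP1.

**1. How could that mislead the vaccine decision?**

Around half of the binding to such cells may be directed at PfEMP1. Any protection from those antibodies could therefore be credited to other antigens. Halving every value would not help, because the contribution can vary between children.

**2. What belongs in the model instead?**

She should remeasure each serum against a matched SBP1 knockout or mildly digested knock-down cells. Digestion takes 15 minutes at 37 °C in 10 µg/mL TPCK-treated trypsin, followed by inhibitor and washing. The low dose matters, since RIFINs reportedly survive it but are lost at 1 mg/mL. The background-corrected signal, T, becomes her predictor. Mock-treated parental binding minus T gives a PfEMP1 covariate.

**3. Would a protective association justify choosing RIFINs?**

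It would not suffice, because T pools all surviving targets, including any trypsin-resistant PfEMP1. The residual PfEMP1 is also inferred rather than directly observed, so she should first compare digested and mock-treated knock-down cells using a few reactive sera.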